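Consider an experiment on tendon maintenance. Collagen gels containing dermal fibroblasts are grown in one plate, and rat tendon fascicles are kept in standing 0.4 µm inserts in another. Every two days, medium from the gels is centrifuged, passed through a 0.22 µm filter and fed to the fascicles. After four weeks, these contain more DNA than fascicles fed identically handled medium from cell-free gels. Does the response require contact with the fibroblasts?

When living tissues share a well for weeks, fibroblasts may reach the neighboring insert and add their own cells and matrix. Laboratories disagree on this, so anyone using that layout should check the recipient for a source-cell marker. Here, however, the tissues occupy different plates, and only filtered medium passes between them. The usual analysis therefore applies. Compare DNA between groups across independent animals, and report the difference with its confidence interval. A reliable increase belongs to the tendon and shows that the fibroblasts act through the medium without contact.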